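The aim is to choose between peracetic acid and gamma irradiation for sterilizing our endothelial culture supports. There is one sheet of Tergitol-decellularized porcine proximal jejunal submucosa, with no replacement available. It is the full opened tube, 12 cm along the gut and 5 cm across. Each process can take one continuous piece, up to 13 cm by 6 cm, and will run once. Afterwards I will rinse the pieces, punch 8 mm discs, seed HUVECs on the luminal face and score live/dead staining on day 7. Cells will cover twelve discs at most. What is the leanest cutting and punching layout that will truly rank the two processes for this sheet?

The recorded quantity is the live fraction on each disc, while the wanted quantity is the effect of the sterilant. Since each process takes one continuous piece, any difference between the two pieces of tissue is inseparable from the process. The cut must therefore give both pieces the same kind of surface.

Along the gut, 12 cm of proximal jejunum should hold little anatomical gradient. Continuous Peyer's patch tissue is an ileal feature, although discrete jejunal patches occur in pigs. Across the sheet, however, the 5 cm spans the whole circumference, from the mesenteric border, where vessels penetrate, to the antimesenteric side, where lymphoid patches lie. Two long strips could differ in these features, depending on where the tube was opened. A transverse cut gives two 6 cm by 5 cm pieces, each containing the full circumference, and punching near that cut keeps the longitudinal separation small.

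Six 8 mm discs would occupy 48 of the 50 mm, leaving no practical margin. Four fit comfortably in a row and sample the circumference, but lost discs or patchy attachment could leave too few comparisons. Four agreeing pairs also arise by chance one time in eight, against one in thirty-two for six. Staggering accommodates six, so all twelve discs earn their place.

Sidedness could swamp the comparison, because the luminal and abluminal faces support cells differently and are easily confused after punching. Residual peracid is addressed by the planned rinse. Single runs limit generalization, but the ranking sought concerns only this sheet.

Cut once across the gut, giving two 6 cm by 5 cm pieces, and assign processes by coin toss. Notch matching corners asymmetrically to track the luminal face. Punch six discs per piece, staggered across the full width near the shared cut, in mirrored positions, and compare within pairs. Consistent differences will rank these two runs with reasonable confidence; mixed differences mean no clear winner.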